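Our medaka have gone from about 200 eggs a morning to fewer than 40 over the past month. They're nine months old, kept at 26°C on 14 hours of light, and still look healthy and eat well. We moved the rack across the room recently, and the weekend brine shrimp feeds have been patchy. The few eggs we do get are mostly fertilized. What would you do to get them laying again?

I'd suspect the lighting since the move, with patchy feeding adding to it.

1. Check that the timer really gives 14 hours, the tanks are as brightly lit as before, and nights are dark. Look for exit signs, monitors and corridor light.
2. Feed three times daily, including brine shrimp, and arrange weekend cover or an automatic feeder.
3. Log tank temperature overnight in case the new spot is drafty, and test ammonia, nitrite and flow.
4. Look at the females just after lights-on, as spawning may have shifted and eggs get shed or eaten.

Expect improvement within two weeks or so. If none comes, regroup your plumpest females, two or three per male. I'd also raise replacements now, since laying declines with age and they need about three months.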